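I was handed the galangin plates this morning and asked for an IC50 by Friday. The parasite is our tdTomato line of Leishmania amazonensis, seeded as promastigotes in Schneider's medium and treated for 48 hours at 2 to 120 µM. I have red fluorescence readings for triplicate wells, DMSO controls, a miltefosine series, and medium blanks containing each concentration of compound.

Galangin with a red reporter makes me pause. In macrophage cultures, flavonol aglycones at tens of micromolar can leave a background that survives washing and blank subtraction, apparently because the host cells retain compound. That light passes for parasites, and the IC50 then has to come from counting stained amastigotes.

These wells, however, hold promastigotes growing free in medium. There are no macrophages to hold the compound, and fluorescence is a usable readout for galangin in this format. The blanks I already have account for light from the solution. I can analyze the plates as usual, with no slides.

I will subtract the matching blank from each well and calculate inhibition as 100 × (1 − treated signal/DMSO signal). Provided the doses span 50% inhibition, I will fit a sigmoidal curve against log concentration and give the IC50 with its confidence interval. Miltefosine gets the same analysis as our routine control. In Friday's report I will label the value as a 48-hour promastigote IC50, since that is the stage tested.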